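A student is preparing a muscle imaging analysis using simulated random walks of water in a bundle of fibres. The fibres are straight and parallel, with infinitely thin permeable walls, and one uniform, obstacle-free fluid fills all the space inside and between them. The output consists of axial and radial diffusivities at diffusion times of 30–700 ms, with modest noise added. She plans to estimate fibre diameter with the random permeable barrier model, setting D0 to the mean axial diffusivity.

Whether axial diffusivity can stand in for D0 depends on the medium. In living muscle, the D0 that describes the radial curve appears to be about 10% below the axial value. Equating them there tends to understate diameter and overstate permeability, which is why D0 is calibrated from free fits to regional radial averages.

In this bundle, however, the same uniform fluid lies everywhere, and motion along the fibres never meets a wall. Axial diffusivity therefore equals the free diffusivity that governs motion across them, apart from noise. The student's plan is correct. Multiplying by 0.9 would make D0 too low and inflate her diameters.

She should average axial diffusivity over the diffusion times, fix D0 to that mean, and fit the radial curve for the membrane time scale τ and density ζ. Diameter is then 2√(D0·τ)/ζ, and permeability is √(D0/(4τ)). Because different τ and ζ pairs can give similar curves, she should repeat the fit with fresh noise to gauge precision, and judge accuracy against the geometry she simulated.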